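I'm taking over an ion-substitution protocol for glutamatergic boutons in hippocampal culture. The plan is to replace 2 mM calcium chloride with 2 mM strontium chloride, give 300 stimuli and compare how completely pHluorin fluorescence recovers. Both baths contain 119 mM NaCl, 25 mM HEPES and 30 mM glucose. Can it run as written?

An ion is swapped, an endpoint is read, and a strong buffer goes unexamined. Anything that plentiful may begin holding a process back once the swap has weakened it. I know this happens when gluconate replaces chloride: the pump probably stalls, trapped HEPES sets the final pH, and a plateau appears despite matched buffer. With less HEPES or with methanesulfonate, only slower acidification remains.

That sensitivity requires low chloride, though. I'm exchanging one chloride salt for an equal amount of another and leaving the NaCl alone. Retrieved vesicles will contain their usual chloride, and then their endpoint is insensitive to HEPES.

It can run. I'll keep 25 mM HEPES in both baths, normalise to the end of stimulation and compare the fitted plateaus.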